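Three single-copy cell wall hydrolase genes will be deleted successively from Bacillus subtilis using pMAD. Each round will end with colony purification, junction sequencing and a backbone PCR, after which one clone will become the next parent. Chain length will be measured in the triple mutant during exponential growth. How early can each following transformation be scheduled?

Each handover rests on showing that a gene has left its usual position. That falls short of showing that it has left the cell, and in serial work anything overlooked is inherited. An expressed copy surviving round one could shorten the final strain's chains, understating the enzymes' role and wasting two further rounds.

During pMAD deletion, some clones acquire the target at another locus, even when the parent has one copy. The cause is unknown, and junction and backbone tests miss it. Schedule each transformation after absence is confirmed:

1. Keep several independent candidates per round.
2. Alongside the existing checks, run PCR with both primers inside the deleted sequence, avoiding domains shared among hydrolases.
3. Include parental DNA, a no-template control and an unrelated locus from each candidate.
4. Restreak positives, retest fresh DNA and discard persistent ones.
5. Advance once a clone is negative with valid controls, and reconfirm all three deletions before microscopy.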